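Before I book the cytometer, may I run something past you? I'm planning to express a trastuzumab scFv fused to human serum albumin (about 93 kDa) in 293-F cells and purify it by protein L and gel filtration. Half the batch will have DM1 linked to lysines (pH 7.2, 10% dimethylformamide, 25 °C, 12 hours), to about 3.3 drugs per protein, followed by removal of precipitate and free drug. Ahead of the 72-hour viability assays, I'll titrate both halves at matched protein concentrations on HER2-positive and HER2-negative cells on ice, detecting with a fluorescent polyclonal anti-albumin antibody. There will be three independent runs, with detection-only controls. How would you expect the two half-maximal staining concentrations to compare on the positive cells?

The main thing to weigh is whether DM1 lands where it would disturb HER2 binding. Albumin has 59 lysines and the scFv roughly a dozen, so at 3.3 drugs per protein you are modifying about one lysine in twenty, mostly on albumin. That leaves roughly half a drug per scFv, largely on framework positions, and trastuzumab's binding surface is dominated by aromatic residues, with lysines only at its margins. To double the half-maximal concentration by inactivation, you would have to disable half the molecules. Even losing a tenth would shift it only about 1.1-fold.

Twelve hours in 10% dimethylformamide, together with a hydrophobic payload, could also produce soluble aggregates that survive precipitate removal and alter apparent affinity. These are fairly mild conjugation conditions, though, so I'd expect mostly monomer, which an analytical gel filtration run would confirm.

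Modified albumin might also be detected less well, but a polyclonal antibody sees many epitopes, and three scattered drugs will spare most of them. Any small loss would lower the plateau more than it would move the midpoint.

I'd expect essentially overlapping curves on the positive cells, with half-maximal concentrations probably in the nanomolar range and well within twofold of each other. The negative cells should stay near background. When matching concentrations, correct for DM1's absorbance at 280 nm or use a colorimetric protein assay, and go ahead and book the cytometer.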